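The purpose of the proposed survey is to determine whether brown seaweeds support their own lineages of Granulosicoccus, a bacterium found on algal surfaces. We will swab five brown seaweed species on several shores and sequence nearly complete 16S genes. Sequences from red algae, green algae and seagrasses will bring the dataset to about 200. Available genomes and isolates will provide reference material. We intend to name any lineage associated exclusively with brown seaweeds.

The natural first attempt is to build one bootstrapped tree and name its brown seaweed branches. That cannot show whether another method would recover them. In marine Endozoicomonas, trees of hundreds of 16S sequences differ between methods on about two-thirds of their splits, while several host-specific clades persist. Whether Granulosicoccus behaves similarly is an open question that we will check directly.

We will look for divergent 16S copies within genomes or isolates. If there are any, we will type every sequence, keep the dominant type and record what each host loses, recognizing that this precaution may not improve the tree.

One fresh alignment, including the other hosts and outgroups, will supply likelihood, parsimony and Bayesian trees. After confirming Bayesian convergence, we will calculate the proportion of unshared splits for each pair. We will then form the strict consensus by discarding every clade missing from any tree.

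Only surviving clades drawn exclusively from brown seaweeds, across several species and shores, will be named as specific. Those that fail to survive will be recorded as unresolved.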